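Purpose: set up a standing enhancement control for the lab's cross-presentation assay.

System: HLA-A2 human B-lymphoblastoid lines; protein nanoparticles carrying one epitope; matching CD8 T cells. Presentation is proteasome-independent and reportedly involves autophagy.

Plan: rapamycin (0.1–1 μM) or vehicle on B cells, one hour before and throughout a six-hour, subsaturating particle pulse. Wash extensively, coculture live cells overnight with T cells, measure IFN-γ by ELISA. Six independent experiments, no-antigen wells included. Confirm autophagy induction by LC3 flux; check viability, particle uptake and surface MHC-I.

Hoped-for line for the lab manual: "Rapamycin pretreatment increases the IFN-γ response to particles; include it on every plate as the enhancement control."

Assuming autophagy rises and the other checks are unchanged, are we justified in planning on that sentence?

Let's see what would have to hold for more autophagy to show up as more IFN-γ. The particle dose is subsaturating, so there should be room for an increase. Your checks cover viability, uptake and surface MHC-I, and the no-antigen wells cover background secretion. LC3 flux would show that the drug worked, though not that autophagy limits presentation of this epitope.

Then the T cells go in, and we're assuming they respond equally well in both arms. You wash extensively, which clears the medium, but rapamycin is lipophilic and accumulates in cells, where it binds abundant FKBP12. Those live B cells then spend the night pressed against your T cells and can release it. You're loading at 100 to 1,000 nM, and it inhibits mTOR at around 1 nM, so carryover equivalent to 0.1–1% of the dose could matter.

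Would that lower overnight IFN-γ? It could, although how much depends on your T cells. Persistent mTOR inhibition might also change the B cells' costimulation or cytokine output. Either way, presentation could rise while the ELISA stays flat or falls. None of your checks would explain that, since no-antigen wells have essentially no response to suppress, and six experiments would repeat the same bias.

Fixing the B cells would stop their secretion, but it also changes your assay and doesn't guarantee that the drug stays put. A more direct test is to bypass processing by loading treated and vehicle B cells with a subsaturating titration of the minimal peptide, using the same washes and coculture. A shifted curve would reveal an effect unrelated to particle processing.

I wouldn't plan on that sentence yet. Run a pilot with the peptide comparison alongside the particles, and adopt rapamycin as the standing control only if a dose reproducibly raises the particle response while leaving the peptide response essentially unchanged.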